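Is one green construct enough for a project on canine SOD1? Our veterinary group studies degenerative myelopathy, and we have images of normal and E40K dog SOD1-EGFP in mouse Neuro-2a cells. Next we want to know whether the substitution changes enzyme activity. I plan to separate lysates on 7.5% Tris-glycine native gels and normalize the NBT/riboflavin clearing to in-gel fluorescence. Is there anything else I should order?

Order tdTomato versions and an inactive fusion control, then test separation before collecting data. Neuro-2a cells supply mouse SOD1, and human SOD1-EGFP resolves too poorly from that enzyme on your type of gel for reliable densitometry. Human SOD1-tdTomato separates adequately. This is qualitative experience from one cell line, and the dog protein may move differently, since native migration reflects charge and shape along with size.

Run your fusions beside untransfected lysate and the inactive control bearing the same tag. Scan, stain, and superimpose the images. Wherever a fusion fluoresces, both control lanes should be free of clearing. If they are not, alter the gel concentration or the length of the run. Fluorescence alone cannot settle this, because the mouse enzyme has no tag. Any overlap adds activity to your fusion and could conceal a loss in E40K.

Once the bands are distinct and both signals scale with loading, take background-corrected fusion clearing over fluorescence for the same oligomeric forms, and compare E40K with normal dog SOD1 within each gel. Continue using EGFP for microscopy and denaturing westerns.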